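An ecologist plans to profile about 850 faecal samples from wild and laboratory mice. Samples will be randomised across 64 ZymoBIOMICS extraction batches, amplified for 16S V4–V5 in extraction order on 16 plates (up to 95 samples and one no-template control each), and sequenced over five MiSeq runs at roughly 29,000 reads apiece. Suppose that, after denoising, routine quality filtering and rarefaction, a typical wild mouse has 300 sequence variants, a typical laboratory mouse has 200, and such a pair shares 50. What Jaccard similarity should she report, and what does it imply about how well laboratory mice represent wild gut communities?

Jaccard similarity divides shared variants by all variants found in either animal, so I need 50 divided by 300 plus 200 minus 50, or 50/450.

Before trusting that, I consider whether stray DNA could contaminate a whole plate and create false sharing. Faeces contains so much bacterial DNA that trace contaminants should rarely register at 29,000 reads, and substantial plate-wide contamination should appear in the no-template control. Randomisation also spreads both kinds of mice across plates, with only about one pair in 16 sharing a plate. Even if ten shared variants were contaminants, removing them would give 40/440, or 0.09, which leaves the interpretation unchanged.

I also wonder how much the comparison between two individuals says about two populations. Mice from the same population differ, rare variants can be missed, and Jaccard treats variants one base apart as entirely different. The useful benchmark is therefore the similarity of wild mice to each other, which her data already provide. The richness difference alone cannot explain the low value, since a laboratory community fully nested within the wild one would score 0.67.

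She should report a Jaccard similarity of about 0.11. A typical laboratory mouse carries only about 17% of the variants detected in a typical wild mouse, and shares 25% of its own. It is thus a poor representation of that wild community at the sequence-variant level. She should show within-group similarities alongside this figure, and avoid inferring equally large differences in broader taxa or function.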